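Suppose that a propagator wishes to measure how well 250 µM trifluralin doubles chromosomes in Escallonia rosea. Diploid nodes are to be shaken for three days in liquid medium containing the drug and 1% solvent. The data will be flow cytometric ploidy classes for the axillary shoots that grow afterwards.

The raw polyploid percentage can exaggerate efficacy, since this procedure yields a few polyploids in E. rosea even when the drug is omitted. Nodes from a common stock should therefore be randomized to replicate treated and solvent-only jars, handled identically. Allow for about 60 surviving controls, and classify one shoot per survivor. For tetraploids and mixoploids in turn, calculate:

Drug contribution = treated proportion − control proportion.

Give each difference a confidence interval. Declare the drug effective when it clearly exceeds the control or, where several concentrations are tested, when yield clearly increases with dose.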